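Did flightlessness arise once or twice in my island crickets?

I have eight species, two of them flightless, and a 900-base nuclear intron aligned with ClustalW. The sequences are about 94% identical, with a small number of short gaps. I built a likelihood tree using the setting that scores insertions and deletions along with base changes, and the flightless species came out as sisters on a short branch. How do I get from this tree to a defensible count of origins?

Your count depends almost entirely on that sister relationship, so first rebuild the tree with gaps treated as missing data.

Scoring indels helps when the columns are correct. ClustalW, though, tends to trade gaps for mismatches, stacking bases that have no common ancestor. The model must treat each stack as homologous, with no more than one insertion, and so it reconstructs events that never occurred. Being 94% identical does not prevent this. Expect the indel model to find the right topology slightly less often than the simpler treatment.

1. Infer and bootstrap trees under both treatments, making gaps as missing your primary topology.
2. Look at the gap lengths. A three-base gap shared by the flightless species would be counted as three events and could inflate their apparent support.
3. Test the choice, because the small edge is uncertain and comes from limited simulations. Generate intron-like families on known eight-species trees, remove their gaps, and align them exactly as you did the crickets. Adjust the rates until identity and gap content match yours after that alignment.
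4. Apply both treatments to the true and realigned families. Using the proportions of correct topologies, compute 100 × (indel − missing) / max(indel, missing), and resample the simulated trees for an interval. Follow the realigned value, where a negative number favors gaps as missing.
5. Root the trees, map flight onto the chosen treatment's bootstrap trees by parsimony, and report how often one or two losses are required.
6. If you use a trait model that depends on branch lengths, assess those separately. The indel model can still come about a tenth closer on branch score distance, with trees scaled to a mean branch length of one, so repeat the reconstruction with its lengths too.

If the flightless pair is well supported both ways, this intron supports a single origin. If it appears only when indels are scored, report the count as unresolved. A few percent of average advantage cannot tell you which tree is right for one dataset.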